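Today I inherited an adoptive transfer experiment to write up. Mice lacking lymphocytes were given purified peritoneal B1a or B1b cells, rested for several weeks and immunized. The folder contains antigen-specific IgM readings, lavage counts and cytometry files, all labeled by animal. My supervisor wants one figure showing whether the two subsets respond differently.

Two bars would only reflect what was injected. Mice given B1a cells can end up holding both subsets and match the other group's response, masking a difference even after correction for total B cells. I need separate B1a and B1b numbers for each animal, calculated as viable lavage cells times the subset's share of viable events. My figure will show specific IgM against each number, colored by graft so that I can judge trends within groups. The evidence is slight and not every lab sees this, so I will first look at whether our grafts changed.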